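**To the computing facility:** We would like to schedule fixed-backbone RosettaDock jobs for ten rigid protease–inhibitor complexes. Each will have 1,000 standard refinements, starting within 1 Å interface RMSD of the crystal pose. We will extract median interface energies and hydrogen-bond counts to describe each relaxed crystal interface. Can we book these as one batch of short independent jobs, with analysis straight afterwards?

**Reply:** Many short searches around a known answer always make us ask what else they are expected to find. Such searches stay close to home, so they cause trouble when a conclusion depends on reaching distant minima. In tests of an energy function, even 100,000 random starts can miss a false funnel below the native, and replica exchange is needed to hunt for it.

Your jobs have no distant minimum to reach. Refinement draws poses in from about 3–4 Å, and yours start within 1 Å of the only pose you want to describe. This is the task that ordinary local refinement does well.

Book the single batch of 10,000 refinements, with separate random seeds and one protocol throughout. Calculate interface energy as the complex minus its separated partners, and run the summaries as soon as the jobs finish.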